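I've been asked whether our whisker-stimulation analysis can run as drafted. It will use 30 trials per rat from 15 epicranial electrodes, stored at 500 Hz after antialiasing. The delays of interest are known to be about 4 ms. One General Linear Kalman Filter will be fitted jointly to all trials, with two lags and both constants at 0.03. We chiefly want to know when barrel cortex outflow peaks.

This is a tracker chosen for speed, and quick trackers can mistake noise for structure when they have too many terms to adjust. That happens to joint fits at 1000–2000 Hz with constants near 0.02. They can lose the driver despite fitting well, whereas averaged single-trial fits find it, somewhat late.

Do I have those conditions? Our data are at 500 Hz, where joint fitting works with constants of 0.02–0.05. With samples 2 ms apart, just two lags reach our 4 ms delay, which keeps the model small. Separate fits would only postpone the peak I need to time. I'll run the joint fit as drafted.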